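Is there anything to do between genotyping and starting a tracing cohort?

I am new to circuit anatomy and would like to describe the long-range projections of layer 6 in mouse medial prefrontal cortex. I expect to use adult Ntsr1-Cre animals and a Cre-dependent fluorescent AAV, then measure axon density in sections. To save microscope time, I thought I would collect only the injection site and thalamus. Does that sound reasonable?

Map the labeled layers and their targets in two or three mice first, and collect the nucleus accumbens as well.

Although Ntsr1-Cre is confined to layer 6 in primary motor cortex, prefrontal findings don't agree across labs. You may get relatively few cells, in layer 5a, with dense accumbens axons and an unlabeled layer 6, as seen with GN220. Or you may get mostly layer 6 cells, occasional layer 5 cells and dense mediodorsal thalamic axons, as seen with mice listed as GN209. Under your plan, the first outcome could pass for a failed injection.

1. Get the founder designation from your colony records or supplier. The disagreement could have some other source, so carry on with the pilot whichever name you find.
2. Deliver the reporter across the deep prefrontal layers, covering both 5 and 6. Include injections in motor cortex. A normal result there is evidence that your virus and mice are working.
3. Amplify the reporter by immunostaining. Unamplified fluorescence loses fine fibers and even some somata.
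4. Mark layer 2/3 with calbindin, layers 5b and 6 with Ctip2, and layer 6 with FoxP2. Cells below the calbindin band but above the Ctip2 band are in 5a.
5. Score how many labeled cells fall in layer 6 and how many sit above it, and image accumbens alongside mediodorsal thalamus. This is what decides your choice of mouse. Don't call either projection absent from an injection with fewer than around 100 cells; repeat it.

Should layer 6 and thalamus carry most of the label, run your cohort and describe the population as mainly corticothalamic. Should layer 5 and accumbens carry most of it, use FoxP2-Cre, expecting mainly layer 6 with some layer 5 cells, and ventral tegmental axons besides thalamic ones. Put those mice through the same steps, and start the cohort once they pass.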